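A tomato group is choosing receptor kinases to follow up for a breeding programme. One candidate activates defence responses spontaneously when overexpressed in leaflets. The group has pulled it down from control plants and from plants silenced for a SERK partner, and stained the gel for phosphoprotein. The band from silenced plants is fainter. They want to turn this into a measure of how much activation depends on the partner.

Above background, intensity is P = kRf, where k is a staining constant, R is receptor amount and f is phosphate per receptor. Silencing a partner can lower R, even when inactivating the receptor raises it, so P alone cannot reveal f.

Restaining for total protein gives S = cR, with c another constant. Hence P/S is proportional to f.

If R falls, this ratio becomes noisy and downstream responses remain confounded. Therefore, also co-express wild-type or dominant-negative partner in unsilenced leaflets, matching receptor levels. Lower P/S and weaker defence with the variant support dependence, without proving direct phosphorylation.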